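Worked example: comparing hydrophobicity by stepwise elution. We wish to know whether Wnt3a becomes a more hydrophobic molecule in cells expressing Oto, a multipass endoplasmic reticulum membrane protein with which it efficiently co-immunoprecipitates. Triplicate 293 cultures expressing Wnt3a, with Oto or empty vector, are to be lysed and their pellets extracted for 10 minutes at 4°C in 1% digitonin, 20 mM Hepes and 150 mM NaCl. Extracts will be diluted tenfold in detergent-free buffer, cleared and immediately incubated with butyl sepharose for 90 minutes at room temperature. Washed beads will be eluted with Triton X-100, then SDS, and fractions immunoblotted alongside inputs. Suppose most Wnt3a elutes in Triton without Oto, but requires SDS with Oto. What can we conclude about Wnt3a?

Butyl sepharose retains whole particles according to their exposed hydrophobic surface, while the immunoblot reports only where Wnt3a ends up. Elution therefore measures Wnt3a's own hydrophobicity only if it reaches the beads free of partners that differ between the samples.

Here, that condition is doubtful. Oto binds Wnt3a efficiently, and a brief, cold digitonin extraction at physiological salt is just the treatment used to preserve membrane protein complexes. Tenfold dilution does nothing deliberate to separate them, and lowering digitonin to 0.1% may expose more of Oto's transmembrane surface or encourage small aggregates that survive clearing. A multipass protein should bind the resin strongly, and could hold its associated Wnt3a there until SDS denatures the complex.

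To explain the result, much of the extracted Wnt3a would have to remain associated with Oto through the room-temperature incubation and the Triton step. Some may dissociate, and Triton disrupts certain complexes that survive digitonin. However, many protein interactions tolerate Triton, and efficient co-immunoprecipitation makes a large bound fraction credible. Neither the empty-vector control nor the input lanes can exclude this, because the potential anchor is present in precisely the samples that shift.

The supported conclusion is that Wnt3a from Oto-expressing cells is retained more tightly under these conditions. The experiment does not show that Wnt3a itself has become more hydrophobic, since binding to Oto predicts the same pattern without any modification. Blotting the fractions for Oto would show whether the two co-elute, and mixing separately made Oto and Wnt3a extracts would test whether association can suffice. The decisive comparison is to dissociate the complex, re-isolate Wnt3a, verify that Oto is absent, and repeat the chromatography or Triton X-114 partitioning under matched conditions. A persisting difference, ideally backed by lipid labelling or mass spectrometry, would support a change in the molecule itself.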